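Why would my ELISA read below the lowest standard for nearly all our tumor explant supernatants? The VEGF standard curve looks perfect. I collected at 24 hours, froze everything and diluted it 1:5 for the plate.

My best bet is that the 1:5 dilution pushed modest VEGF levels off the bottom of the curve. Many kits have a lowest standard around 15 to 30 pg/mL, so your supernatants needed roughly 75 to 150 pg/mL to register. A small explant in a generous volume may not reach that in 24 hours. Running them neat could be the whole fix.

Before using another plate, check the kit's species. Human VEGF kits generally detect mouse VEGF poorly, while still giving a perfect curve. Mouse tumors need a mouse kit, and xenografts make human VEGF from tumor cells and mouse VEGF from stroma.

Next I'd consider low output from too little viable tissue, especially if the pieces were thick or necrotic. Less likely are interference from the medium and losses in storage, particularly with serum-free samples or repeated thaws.

One small run will separate most of these. Test four to six samples neat and at 1:2, including any that were detectable. Spike a midrange amount of standard into a neat sample and into fresh medium, and include medium alone. Add conditioned medium from a known producer if you can, such as A549 for a human kit.

If the neat samples read in range, rerun the rest that way. Spike recovery below about 80% suggests interference, so use the smallest dilution that restores it and prepare standards in matching medium. Good recovery with blank samples means there is little detectable VEGF in the tubes, so check an explant by H&E for viable tumor.

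In that case, try three to five pieces of 1 to 2 mm in 0.5 mL for 48 hours, and weigh the tissue for normalization. Spin the supernatants and store single-use aliquots at minus 80°C in low-binding tubes, adding 0.1% BSA if serum-free. For your existing samples, fall back on a 10 kDa spin concentrator or a more sensitive assay such as MSD. Report anything still under the curve as below quantification rather than zero.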